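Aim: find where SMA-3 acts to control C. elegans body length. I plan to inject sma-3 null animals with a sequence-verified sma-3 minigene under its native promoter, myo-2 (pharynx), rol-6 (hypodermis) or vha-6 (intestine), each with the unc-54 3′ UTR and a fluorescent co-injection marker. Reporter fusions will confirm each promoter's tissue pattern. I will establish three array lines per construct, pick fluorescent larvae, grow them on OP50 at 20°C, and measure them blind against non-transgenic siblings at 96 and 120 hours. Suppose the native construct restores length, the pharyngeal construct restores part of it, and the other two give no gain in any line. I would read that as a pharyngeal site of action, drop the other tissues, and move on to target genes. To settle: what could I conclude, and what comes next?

A failure to rescue excludes a tissue only if enough SMA-3 protein was there when the growth signal arrived. Native rescue shows that your minigene and its 3′ UTR can yield functional protein. Three lines make an unlucky array less likely, non-transgenic siblings control for culture conditions, and two adult time points make simple developmental delay an unlikely explanation.

The weak step lies between the hypodermal promoter and the protein. Because rol-6 encodes a cuticle collagen, its transcription comes in pulses tied to the moults and largely subsides in adults. SMA-3 made this way could decay between pulses and be absent during the adult growth included in your measurements, though findings on whether collagen promoters fail to rescue vary from lab to lab. A reporter could still show the expected pattern, since stable fluorescent protein persists after transcription stops. All three lines would share this defect. That matters particularly because the hypodermis makes the cuticle and grows substantially, making it a strong candidate for controlling length. The intestinal negative is less worrying, as vha-6 remains active through larval and adult life.

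The pharyngeal gain also has more than one explanation. SMA-3 is intracellular and unlikely to travel between tissues, but a multicopy array could express a little elsewhere, which a separate reporter array might miss. Alternatively, the pharynx could contribute through feeding or a secondary signal. Even then, partial rescue leaves some of the length deficit unexplained, and searching only for pharyngeal targets could miss the main growth programme.

You could conclude that the myo-2 construct partly restores length, but I am fairly confident that dropping the hypodermis would risk discarding the principal site of action. Before pursuing targets, I would make two changes. First, repeat the hypodermal rescue with a promoter active through larval and adult growth, such as vha-7. Second, use fluorescently tagged SMA-3 across the constructs, validated by native-promoter rescue, so you can see where and when the protein is present in the lines you actually measure.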